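When two routes produce one signal, whatever survives the loss of the first is easily misread. Study these two cases.

Human cells need a folding helper, COSMC, for the enzyme that builds a sugar structure called Core 1. Yet cells lacking COSMC can still stain faintly for it. The staining invites blame on incomplete gene editing, but probably comes from a related helper working inefficiently.

A fragment of the protein Alix grips its partner, Gag, at two sites. A mutation can break one grip while the other still lets the proteins be pulled from an extract together. The binding test stays positive and conceals the damage.

Neither test reveals how its signal arose.

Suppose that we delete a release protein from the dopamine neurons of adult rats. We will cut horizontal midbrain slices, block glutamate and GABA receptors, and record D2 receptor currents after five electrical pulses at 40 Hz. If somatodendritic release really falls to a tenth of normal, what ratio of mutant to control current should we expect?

Here too, one contributor is removed while the total is measured.

| Case | Disabled route | Surviving route | Signal |
|---|---|---|---|
| Sugar | COSMC | Probably the related helper | Staining |
| Binding | One contact | The other contact | Pull-down |
| Slice | Dopamine neuron release | Norepinephrine axons | D2 current |

In mice, the electrode recruits norepinephrine axons whose transmitter activates D2 receptors. They provide little of the control current but can provide about half of the mutant's. In rats, therefore, suspect a ratio above a tenth, which would understate the protein's importance.

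Unlike the other backups, this one can be suppressed reversibly during the measurement. To test for it, record a baseline in both genotypes, then apply the α2 agonist UK14,304 at 1 µM for about eight minutes. A spared input should give similar absolute losses, and a larger fractional loss in mutants. Confirm reversal with 1 µM idazoxan, then divide the mean mutant amplitude in UK14,304 by its control counterpart.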